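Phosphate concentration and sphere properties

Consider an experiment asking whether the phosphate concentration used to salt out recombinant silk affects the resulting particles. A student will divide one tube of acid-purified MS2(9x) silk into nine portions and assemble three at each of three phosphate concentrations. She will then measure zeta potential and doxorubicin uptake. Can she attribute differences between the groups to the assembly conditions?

Purification matters when groups contain differently prepared silk, because acid-route spheres can be more negative and load more doxorubicin than those from heat and guanidine stock. Here every portion comes from one tube, so the route cannot explain a difference between groups.

The student should hold silk concentration, pH, dialysis and drug incubation constant. Loading is the drop in supernatant drug concentration, multiplied by volume and divided by sphere mass. She can leave purification out of her interpretation and attribute differences beyond replicate scatter to phosphate concentration.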